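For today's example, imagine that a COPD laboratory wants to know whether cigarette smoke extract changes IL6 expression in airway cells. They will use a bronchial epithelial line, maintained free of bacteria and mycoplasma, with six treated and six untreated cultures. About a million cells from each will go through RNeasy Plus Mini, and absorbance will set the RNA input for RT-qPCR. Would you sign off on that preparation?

The detail that a specialist picks out is that these cultures contain no bacteria. Let me explain why that settles it.

When you hear COPD, airway cells and RNA together, you may think of sputum. Sputum brings bacteria with it, and ordinary extraction leaves their DNA in the RNA even after a genomic DNA eliminator column. The spectrophotometer counts it, and human primers overlook it. With sputum from stable patients, you deal with that by vortexing with small ceramic beads in the RNeasy Plus Mini buffer before the column. It probably works by smashing bacteria that the buffer fails to open.

Now look at our flasks. The disease of interest is the same, and so is the kit, but there is no source of bacterial DNA. However the beads do their job in sputum, that job does not exist here.

So we proceed normally. First, remove the medium and lyse the cells in the volume of buffer that the manufacturer recommends. Second, homogenise in the usual way. Third, spin the lysate through the eliminator column, which is there to capture the cells' own genomic DNA. Fourth, add ethanol to the flow-through, bind the RNA to the spin column, wash it and elute it in RNase-free water. Fifth, measure the absorbance and check integrity. Sixth, reverse transcribe the same amount from each culture.

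On the qPCR plate, include no-template wells and no-RT wells. Human primers are entirely suitable for that second control, because any DNA carried over from these cells is human. Normalise IL6 to reference genes that hold steady under smoke exposure, and compare the six treated cultures with the six untreated ones.

I would sign off on the standard extraction exactly as proposed, and leave the beads on the shelf.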